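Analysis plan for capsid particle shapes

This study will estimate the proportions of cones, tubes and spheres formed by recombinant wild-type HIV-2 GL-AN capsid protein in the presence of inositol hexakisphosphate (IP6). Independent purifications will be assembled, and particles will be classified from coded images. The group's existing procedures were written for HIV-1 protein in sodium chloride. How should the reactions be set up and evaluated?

The primary condition will use 1 M potassium glutamate, because NaCl supports little or no assembly of this protein. Reactions containing 200 µM protein, 1 mM IP6 and 50 mM potassium HEPES (pH 7.0) will run for one hour at 37 °C. A pH 6.0 glutamate reaction, expected to yield mostly spheres, will be scored separately.

As results differ across laboratories, each purification will also be tested in otherwise identical 1 M sodium glutamate, 1 M NaCl and 3 M NaCl. We will calculate shape proportions for each condition in which electron microscopy confirms ordered particles.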